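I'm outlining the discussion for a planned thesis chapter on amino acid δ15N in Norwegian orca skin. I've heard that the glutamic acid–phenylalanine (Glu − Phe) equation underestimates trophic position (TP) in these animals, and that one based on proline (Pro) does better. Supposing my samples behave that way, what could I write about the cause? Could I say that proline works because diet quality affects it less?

That sentence would claim too much. I can state the effect firmly: in this skin, the usual equation is about two levels low, and TP = 1 + (Pro − Phe − 3.1)/4.5 gives plausible values.

For the shortfall, I can write that the Glu − Phe gap probably grows less per trophic step than assumed, partly through enrichment of phenylalanine itself.

The improvement belongs to the whole equation, since the amino acid and the constants change together. Proline may be less sensitive to diet quality, or the constants may simply suit this species and tissue. A good fit wouldn't tell those apart.

I must also say that labs get different results, with the formula sometimes misranking species and, in orca teeth, diet groups. So I'll check level and order in two known-diet groups, expecting one plus diet-weighted mean prey TP, and compare only this population's skin. If small diet differences disappear, I'll first try clustering multi-amino-acid profiles against those same diets, since threonine isn't dependable.

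If the check passes, I'll credit the equation as a whole and offer both explanations as possibilities.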